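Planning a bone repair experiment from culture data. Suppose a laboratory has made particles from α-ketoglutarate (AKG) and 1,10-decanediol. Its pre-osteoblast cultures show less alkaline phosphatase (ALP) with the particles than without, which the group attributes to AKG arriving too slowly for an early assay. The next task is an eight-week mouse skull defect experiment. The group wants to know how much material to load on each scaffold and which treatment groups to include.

Scaffold loading cannot be settled until the polymer is right. Slow delivery alone would explain a missing benefit, but hardly a fall below untreated cells. Each AKG released from an engulfed particle comes with one diol, and decanediol particles can inhibit differentiation and amplify macrophage inflammation. Loading more risks increasing both harms.

The material should be remade with the better tolerated 1,8-octanediol, heated with equimolar AKG for 36 hours at 120 °C under vacuum. Adding PEG to the decanediol polymer only softens its inhibition, although PEG and smaller particle size both improve the octanediol version. Before surgery, the replacement must outperform untreated, diol-only and size-matched PLGA controls in ALP and mineralization, and be checked on macrophages with and without lipopolysaccharide.

Loading is then set by a pilot dose series, since culture doses do not translate directly to defects. The main comparison should be BMP2 or transplanted cells with and without particles, alongside scaffold-only and particle-only groups. Octanediol particles can assist those treatments, but neither repair by particles alone nor an anti-inflammatory action is established.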